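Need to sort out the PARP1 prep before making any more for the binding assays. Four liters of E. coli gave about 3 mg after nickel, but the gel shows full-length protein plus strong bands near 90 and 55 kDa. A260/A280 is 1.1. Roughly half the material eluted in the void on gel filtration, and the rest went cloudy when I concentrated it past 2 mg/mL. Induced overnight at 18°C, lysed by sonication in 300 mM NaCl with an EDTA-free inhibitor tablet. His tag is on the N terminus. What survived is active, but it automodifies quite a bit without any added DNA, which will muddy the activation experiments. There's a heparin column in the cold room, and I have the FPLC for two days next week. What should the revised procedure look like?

Your main problem is probably DNA carried through the prep. Clean protein has an A260/A280 near 0.6, and bound DNA would explain the background automodification and much of the void peak. The smaller bands are likely proteolytic fragments, which an N-terminal tag will bring along. I'd use high-salt nickel, heparin, then gel filtration.

Keep the 18°C induction and add 100 µM ZnSO4 to the culture. Lyse in 25 mM HEPES pH 8, 500 mM NaCl, 10% glycerol and 0.5 mM TCEP, with your tablet plus 1 mM PMSF. Sonicate in short bursts on ice and spin at 40,000 g for 45 minutes. On nickel, wash with 10 column volumes of buffer containing 20 mM imidazole, then 20 volumes with 1 M NaCl to strip DNA. Return to 500 mM salt and elute with 300 mM imidazole.

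Run heparin that same day. Dilute to 250 mM NaCl just before loading, then elute with a gradient to 1 M over 20 column volumes. This should remove residual DNA and separate at least some fragments. Pool narrowly by gel and absorbance ratio.

On day two, run a Superdex 200 or equivalent in 25 mM HEPES pH 8, 200 mM NaCl, 5% glycerol and 0.5 mM TCEP. Concentrate in short spins, mixing between them, and flash freeze small aliquots. If it still clouds, raise the salt to 300 mM or stop at 1.5 mg/mL, about 13 µM and enough for most binding assays. Expect a lower yield, since nucleic acid inflates A280 estimates.

Check activity with and without NAD+ and DNA, looking for strong DNA dependence. A PAR signal without added NAD+ means it was modified in the bacteria, so add 10 mM benzamide to the next culture. If the ratio stays above 0.7, add Benzonase and magnesium at lysis, washing thoroughly afterward. If fragments persist, a C-terminal Strep tag lets you select for both ends.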